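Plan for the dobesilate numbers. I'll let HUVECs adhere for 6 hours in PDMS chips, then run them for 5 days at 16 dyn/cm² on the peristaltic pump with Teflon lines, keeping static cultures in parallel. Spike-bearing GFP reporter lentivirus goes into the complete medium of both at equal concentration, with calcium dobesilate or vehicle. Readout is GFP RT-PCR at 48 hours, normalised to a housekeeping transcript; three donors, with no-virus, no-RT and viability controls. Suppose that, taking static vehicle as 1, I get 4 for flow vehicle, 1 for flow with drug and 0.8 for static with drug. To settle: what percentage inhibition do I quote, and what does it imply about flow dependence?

Normalised RT-PCR gives relative GFP RNA per cell, and flow changes that baseline without any drug. Each drug group therefore needs its own vehicle as the denominator. Under flow, inhibition is 1 − 1/4, or 75%. In static culture it is 1 − 0.8/1, or 20%. Comparing flow plus drug with static vehicle would wrongly suggest no effect.

Could the chip or lines soak up the drug and distort the comparison? PDMS mainly absorbs hydrophobic molecules, whereas dobesilate is charged and very water soluble, and Teflon takes up little. Any loss would also weaken inhibition under flow, so it cannot explain the stronger effect there.

I'll quote 75% inhibition of the GFP RNA signal under flow and 20% in static culture, calculating both per donor and testing the drug-by-flow interaction on ΔCt values. If the donors agree, the effect is largely flow dependent, with the drug bringing the fourfold rise back to the static baseline. That rise reflects perfusion as a whole, including both shear and virus delivery.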